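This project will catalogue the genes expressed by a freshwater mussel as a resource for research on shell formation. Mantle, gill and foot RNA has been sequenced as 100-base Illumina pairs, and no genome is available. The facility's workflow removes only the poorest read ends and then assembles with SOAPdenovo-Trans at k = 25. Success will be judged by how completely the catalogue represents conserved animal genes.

The workflow feeds barely trimmed reads to SOAPdenovo-Trans at k = 25, a pairing that can cut BUSCO recovery by around half. Such gentle treatment suits Trinity and Trans-ABySS, where it adds a little completeness. We will therefore prepare reads separately for each assembler.

All raw reads will be corrected with Rcorrector. Input for SOAPdenovo-Trans will then undergo Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, in that order. Losing about one read in four is acceptable.

Trinity with lightly trimmed reads will provide the default assembly. Against it we will test SOAPdenovo-Trans on strictly filtered reads at k = 21 and with multiple k-mers, since either can be at least as complete. The multiple k-mer assembly will also be checked for reduced contiguity and accuracy.

The trimming evidence comes from a narrow range of plants, so we will assemble identical mussel libraries under both regimes. BUSCO recovery, complete open reading frames and read mapping will decide between them. Low values on all three will prompt an adapter check and stricter trimming.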